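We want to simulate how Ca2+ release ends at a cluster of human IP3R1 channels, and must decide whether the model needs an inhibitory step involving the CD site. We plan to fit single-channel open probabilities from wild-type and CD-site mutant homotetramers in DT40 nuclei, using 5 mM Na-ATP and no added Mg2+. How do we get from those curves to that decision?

Approximate open probability as Po = A × H, where A describes activation and H is the uninhibited fraction. With matching activation and peak, Po(mutant)/Po(wild type) estimates H(mutant)/H(wild type).

That ratio depends on Na-ATP. At 5 mM it can remain near one despite a real defect, so your fit would wrongly discard the site. Using 10 µM IP3 leaves the double mutant's defect invisible.

Therefore obtain the ratio primarily at 100 µM Na-ATP with 1 µM IP3, and separately at 5 mM, from activating Ca2+ to far beyond 10 µM. Include the step if the ratio reliably exceeds one where wild type falls.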